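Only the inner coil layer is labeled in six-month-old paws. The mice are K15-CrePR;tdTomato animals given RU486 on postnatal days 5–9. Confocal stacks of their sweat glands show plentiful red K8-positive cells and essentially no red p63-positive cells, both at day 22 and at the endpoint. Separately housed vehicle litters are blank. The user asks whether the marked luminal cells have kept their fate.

Compare the endpoint with the baseline and accept the straightforward reading, which is that the marked lineage stayed luminal. Ambiguity arises when K15-CrePR is induced in adults, because even a short pulse then labels myoepithelial cells directly. These mice were dosed during gland formation, when the promoter appears selective, so no redesign is needed. Reports of that selectivity are mixed, so check it per mouse by dividing labeled myoepithelial cells by all labeled coil cells. With values near zero at both ages, report no detectable myoepithelial contribution.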